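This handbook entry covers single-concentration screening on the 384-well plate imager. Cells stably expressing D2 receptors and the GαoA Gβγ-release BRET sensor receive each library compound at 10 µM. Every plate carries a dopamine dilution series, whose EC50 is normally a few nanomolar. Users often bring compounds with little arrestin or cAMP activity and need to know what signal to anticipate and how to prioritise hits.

1. Expect even very weak agonists to give 95-100% of dopamine's signal at saturating doses, because spare receptors exhaust the sensor's range.
2. Add aripiprazole wells, since experience varies among laboratories. A full signal from this partial agonist confirms that well height cannot order hits.
3. Rank hits using Gαi1 or arrestin curves, where lower amplification preserves efficacy differences.
4. Before assigning bias, fit complete curves to the operational model and test whether log(τ/KA), minus dopamine's value, differs between pathways. Normalising this transduction coefficient cancels each assay's gain.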